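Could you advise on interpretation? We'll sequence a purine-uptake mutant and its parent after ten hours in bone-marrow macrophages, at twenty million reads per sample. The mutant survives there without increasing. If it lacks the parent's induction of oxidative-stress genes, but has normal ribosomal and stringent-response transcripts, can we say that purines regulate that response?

You would be relying on unchanged levels to show unchanged activity, but a level reflects loss as well as production. In yeast, a mark on new histones can stay flat while they are being loaded onto repaired DNA, probably because it is rapidly erased.

Your flat readings could mislead in the opposite direction. Relative transcript abundance can look healthy in a quiescent mutant, which misses whatever the parent switches on. That is known from one species, so treat it as an alternative to test before crediting purines.

Put an anhydrotetracycline-inducible reporter in both strains. Inside macrophages, give two-hour pulses of 300 ng/mL at one and ten hours in separate wells, with vehicle controls and viable counts. If only the mutant loses its response, while staying alive, it is generally unresponsive. Until you know, write only that the regulon's expression is reduced.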